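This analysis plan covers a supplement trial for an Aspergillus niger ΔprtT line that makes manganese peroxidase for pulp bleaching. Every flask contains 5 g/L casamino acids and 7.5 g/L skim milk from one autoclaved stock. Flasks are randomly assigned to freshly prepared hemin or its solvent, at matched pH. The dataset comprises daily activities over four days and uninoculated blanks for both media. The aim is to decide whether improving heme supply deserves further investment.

The standard analysis credits heme with the difference between supplemented and control flasks, which misleads when the supplement also brings protein. Hemoglobin does so, and its benefit can be matched by soy or milk even when albumin barely helps. In this trial, both arms contain identical milk and hemin adds no protein. We will therefore use the standard comparison.

We will subtract each medium's blank and calculate mean activity with hemin minus mean activity with solvent. Day four will be the primary endpoint, reported with a 95% Welch confidence interval and with the flask as the unit of replication. Earlier days will be plotted to show the time course.

An interval wholly above zero will support work on heme supply, with priority set by the size of the gain. An interval that excludes any worthwhile gain will argue against buying hemin, although poor uptake could conceal a shortage. No further protein controls are required.

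Because hemin's reported effects vary among laboratories, we will check the outcome in an independent batch before committing funds.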